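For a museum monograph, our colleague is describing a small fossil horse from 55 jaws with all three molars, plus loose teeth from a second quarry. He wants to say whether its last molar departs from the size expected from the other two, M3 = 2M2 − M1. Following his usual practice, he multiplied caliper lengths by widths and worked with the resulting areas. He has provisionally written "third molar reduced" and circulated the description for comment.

The word "reduced" claims more than he has checked. Someone using the lengths of these very fossils could reach the opposite verdict. Every area ratio is a length ratio multiplied by a width ratio, so a broad second molar raises the expected area, and a slender third lowers the observed area, without any length changing. Such a reversal is documented in just one species and may not occur here, but his spreadsheet already holds what he needs to check.

He should confirm his maximum mesiodistal lengths and buccolingual widths with repeat readings, then carry length and area through parallel analyses of the same jaws. Neither has proved superior. Traced areas are a useful addition for irregular crowns, although whether they remove the conflict is unknown.

The central calculation is each jaw's deviation, D = (M3 − 2M2 + M1)/M1, with a 95% bootstrap interval for the mean under each measure. Two intervals below zero justify "reduced", and two above justify "enlarged". With any other outcome, the monograph should give the length finding and the area finding by name, and examine relative widths before offering a developmental explanation.

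To finish the test, he should fit a reduced major axis line of M3/M1 against M2/M1 for each measure, looking for slope 2 and intercept −1. Closeness to the line does not show that individuals vary along it. With allowance for measurement error, he should also check whether Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2).

His jaws meet the minimum of 40–50 for those checks. The loose teeth should stay out of them, because composite rows usually inflate variance, though four or five per position may approximate mean ratios. Before pooling anything, he should compare quarries and, where identifiable, sexes. Provided third molars always form, a ratio's coefficient of variation above roughly 15% suggests mixing.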